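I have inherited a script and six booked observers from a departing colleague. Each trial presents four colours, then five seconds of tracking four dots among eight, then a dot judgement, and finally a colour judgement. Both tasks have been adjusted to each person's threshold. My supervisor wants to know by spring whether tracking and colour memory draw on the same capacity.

The tracking sits entirely inside the colour delay. Observers could favour it and let memory pay, hiding a tracking cost despite calibration and answering about dots first. I will rewrite the trial so that colours and target rings appear together for 1.2 seconds, both probes appear together after the motion, and only then is one randomly chosen question revealed. I will compare each task against single-task blocks with identical displays. Evidence for this arrangement is modest, so I will check both costs in every observer.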